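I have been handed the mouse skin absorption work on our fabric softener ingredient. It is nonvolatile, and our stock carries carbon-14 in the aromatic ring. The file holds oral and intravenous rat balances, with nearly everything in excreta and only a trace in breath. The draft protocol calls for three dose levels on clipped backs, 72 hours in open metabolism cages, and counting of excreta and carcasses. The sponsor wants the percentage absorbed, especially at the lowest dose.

Where could absorbed label go uncounted? Mice might metabolize it to CO₂, and neither low volatility, ring labelling nor the rat file excludes that. At a low dermal dose, open cages could cost me roughly a quarter of the absorbed label. That figure rests on thin evidence, so I must measure our own. An oral mouse pilot would not cap the dermal loss.

I will house mice singly in sealed, flow-through glass chambers, with dose sites protected from grooming, and make sure the lowest dose is included. Outgoing air will pass through two isopropanol traps, then two of 1 N sodium hydroxide, all on ice. I will change them at 4, 8, 12 and 24 hours, then daily, counting each separately and shortening the interval if a second trap shows breakthrough.

My absorbed dose will be urine + cage rinse + feces + gut contents + tissues + remaining carcass + CO₂ + exhaled volatiles. Washed dose-site skin gets its own line as potentially absorbable. The traps stay unless a matching 72-hour pilot shows negligible exhalation.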